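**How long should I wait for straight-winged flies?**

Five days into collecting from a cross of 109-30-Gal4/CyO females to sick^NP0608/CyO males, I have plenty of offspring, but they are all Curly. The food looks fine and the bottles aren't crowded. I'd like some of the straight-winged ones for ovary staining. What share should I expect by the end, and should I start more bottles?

Expect about zero, and skip the extra bottles. The 109-30-Gal4 driver is itself an insertion in *sickie* (*sick*), and it fails to complement the lethal allele sick^NP0608. Your straight-winged class would inherit two defective copies, so the usual one third does not apply. Treat this driver as a *sick* mutant chromosome whenever you plan a cross. Rare escapers haven't been ruled out, so finish scoring the bottles you have. For staining, cross the driver to a reporter or to *sick* RNAi, and keep the driver in your controls.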